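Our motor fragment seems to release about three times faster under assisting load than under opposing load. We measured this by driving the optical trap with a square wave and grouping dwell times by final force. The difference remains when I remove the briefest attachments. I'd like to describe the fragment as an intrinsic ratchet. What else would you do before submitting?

A bond's lifetime at a given force can depend on how that force arrived. Square waves can create asymmetry, possibly through their loading spike, and removing brief events cannot undo an altered bond. Evidence is limited to one dynein fragment, so test yours.

Ramp the same preparation both ways at 5–6 pN/s, keeping attachments that begin unloaded. Calculate each direction's release rate as measured loading rate times rupture-force density, divided by the fraction surviving. Overlay your square-wave rates. If they disagree, describe the asymmetry as protocol dependent.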